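Reading quickly, I'd take an unstained nematode larva to lack the protein. But antibodies get inside only after the cuticle is partly digested, and strains need very different digestion times, for reasons nobody knows. A blank animal may simply still be sealed.

Sputum RNA has a related problem. Bacterial DNA survives a column designed to remove it, probably because it is still inside tough, unbroken bacteria. Beating the sample with beads first lets the column work. In both cases, a sound treatment seems to miss whatever it can't touch.

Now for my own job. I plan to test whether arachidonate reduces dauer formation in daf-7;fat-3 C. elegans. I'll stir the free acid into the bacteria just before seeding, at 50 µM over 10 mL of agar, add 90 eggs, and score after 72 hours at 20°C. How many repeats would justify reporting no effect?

My treatment also starts outside and has to act inside, so failed entry would look like inactivity. The lipid is my antibody, and the worm's tissues are the sealed interior. Every repeat would share that bias, and I'd grow steadily more confident that arachidonate is irrelevant.

I can't digest or smash animals that must go on developing, but I can change the lipid's form. In these worms, 50 µM methyl arachidonate reduces dauers where the free acid gives no clear rescue. Better membrane permeability is the presumed reason, though it is unproven.

So I'll spend my repeats on the methyl ester, mixing 5 µL of a 100 mM ethanol stock into each plate's bacteria immediately before seeding. Each run gets ethanol-only plates, plus 90 nM Δ7-dafachronic acid to show that the arrest can be rescued. I'll report a negative only after finding the lipid or its products in washed worms.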